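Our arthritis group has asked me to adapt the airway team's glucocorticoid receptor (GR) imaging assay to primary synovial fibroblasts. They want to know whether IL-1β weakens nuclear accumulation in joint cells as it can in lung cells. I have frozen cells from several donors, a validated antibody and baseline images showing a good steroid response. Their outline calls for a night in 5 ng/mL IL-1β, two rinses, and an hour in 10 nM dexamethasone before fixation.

What will be in the dish during that last hour? As outlined, there will be steroid and no added cytokine. In lung epithelial cells, I would expect that schedule to leave nuclear GR near the steroid-only level. The reduction of roughly 30% appears to need overnight exposure plus continued signaling, and modest receptor depletion doesn't reliably preserve it after rinsing. I could end up calling fibroblasts unresponsive under conditions where lung cells would look unresponsive too.

First, I'll get the airway team's actual recipe for each phase and set it beside ours. Their word "sustained" may include adding cytokine again.

Second, I'll attach predictions to schedules: about 100% after washout and about 70% with continuous exposure. The essential change is to put IL-1β into the dexamethasone medium. These are only starting guesses from one epithelial line, and fibroblasts might retain an effect.

Third, I'll split each donor's cells into steroid-only, pretreatment-only, co-treatment-only and continuous arms, plus vehicle and cytokine-only controls. Every dish gets the same rinses.

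Fourth, I'll calculate 100 × nuclear intensity / that donor's steroid-only intensity. Across donors I'll estimate (continuous − pretreatment only) − (co-treatment only − steroid only). A negative result means the exposures together inhibit more than their separate effects would predict.

Fifth, I'll keep nuclear and cytoplasmic values separate and measure total GR, since dimmer nuclei could reflect receptor loss as well as altered transport.

Sixth, if they want to know how long inhibition lasts, I'll vary the gap between rinsing and steroid.

A flat washout result needs an inhibited continuous arm beside it, and even then won't exclude a small decrease. A positive result gets fractionation and immunoblotting, an IL-1β titration, and attempted reversal with 1 µg/mL IL-1 receptor antagonist. Before claiming functional resistance, I'll measure several genes, since FKBP51, TTP and IRF8 induction can fall while GILZ and DUSP1 hold up.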